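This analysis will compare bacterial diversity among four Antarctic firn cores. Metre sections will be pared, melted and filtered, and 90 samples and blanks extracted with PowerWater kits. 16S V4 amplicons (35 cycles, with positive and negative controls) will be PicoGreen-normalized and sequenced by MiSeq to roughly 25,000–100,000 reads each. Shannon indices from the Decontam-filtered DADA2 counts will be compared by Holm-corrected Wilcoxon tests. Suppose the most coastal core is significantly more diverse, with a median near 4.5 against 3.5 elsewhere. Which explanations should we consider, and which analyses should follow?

Let's size the gap first: one natural-log Shannon unit means about 2.7 times as many effective taxa. Could uneven reads do that? Extra reads mostly reveal rare variants, which barely affect Shannon. At these diversities it should plateau well below 25,000 reads, so we can set that aside.

Now we follow the sample. Paring removes the dirty exterior but adds tool contact, melting can lyse fragile cells, and filters lose the released DNA. Kits add their own DNA, 35 cycles amplify it, and PicoGreen normalization hides how little template we started with. Decontam can then miss shared contaminants. These steps could matter if biomass differs greatly between cores, but blanks distinct from the samples would make such a large artefact unlikely.

Adjacent metres are also related, which flatters our Wilcoxon p-values without creating the gap.

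We'd therefore read the coastal core as really more diverse, most plausibly through marine aerosols, with local dust, wildlife, snowfall and preservation as alternatives. Next we'd separate richness from evenness, compare composition, identify marine taxa and relate them to sea-salt sodium and layer age. We'd also check 16S copy numbers against blanks and resample in depth blocks. A general coastal trend would need more sites.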